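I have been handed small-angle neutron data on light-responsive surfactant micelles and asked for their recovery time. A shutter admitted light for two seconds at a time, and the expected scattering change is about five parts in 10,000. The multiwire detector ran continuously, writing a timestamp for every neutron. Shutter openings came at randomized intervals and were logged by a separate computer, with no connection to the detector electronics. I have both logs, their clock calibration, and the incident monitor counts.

With such a small change on a wire detector, I should ask whether the readout could be following the cycle. That becomes a problem when pixel response is locked to the acquisition frames. The modulation then imitates a transmission change in beam spots, spreads along the wires to low Q, and survives removal of the cycle mean. I would need to subtract the time-dependent part of an identically framed blank.

Here, though, the detector had no frames and received no trigger. I will create the time bins afterwards, around openings that occurred at random. Any readout rhythm therefore has no fixed phase relative to my bins and averages down as I add repeats. I have no reason to request a cycled blank for it.

I will go ahead normally, sorting events by time since each opening and normalizing the bins by incident monitor counts. Then I will average radially, subtract the mean over the bins, and fit the recovery with a constant baseline. I will report the time constant with its fitting uncertainty.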